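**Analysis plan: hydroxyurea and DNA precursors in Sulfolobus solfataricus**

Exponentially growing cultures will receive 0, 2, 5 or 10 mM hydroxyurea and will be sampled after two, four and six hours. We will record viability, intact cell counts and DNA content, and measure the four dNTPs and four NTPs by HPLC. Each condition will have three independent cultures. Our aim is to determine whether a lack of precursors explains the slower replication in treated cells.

**Prediction.** This organism's class II ribonucleotide reductase should be spared, allowing unused precursors to accumulate. Relative to NTPs, we expect dATP, dGTP and dTTP roughly to double or triple, while dCTP may fall by up to half. The evidence is thin and other systems give mixed results, so each prediction must be checked.

**Extraction.** We will filter about 3 × 10¹⁰ cells per sample into ice-cold 10% trichloroacetic acid with 15 mM MgCl₂.

**Normalization.** Absolute amounts will be reported but cannot decide the question, because dead, emptied cells still count as biomass. We will first test whether summed NTPs track intact cell number. If so, the endpoint will be R = (dNTP/ΣNTP with drug) ÷ (dNTP/ΣNTP without drug). Otherwise, it will be dNTP per intact cell, since rising NTPs depress R and falling NTPs inflate it.

**Interpretation.** We will emphasize the mildest condition that slows replication and check for early S phase accumulation. Gains in most dNTPs will count against general starvation, even with modestly reduced dCTP. Several large losses will suggest restricted supply.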